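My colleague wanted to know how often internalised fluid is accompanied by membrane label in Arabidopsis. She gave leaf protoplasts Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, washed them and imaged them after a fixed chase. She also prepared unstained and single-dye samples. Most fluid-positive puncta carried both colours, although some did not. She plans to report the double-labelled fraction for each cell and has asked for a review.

Her approach is appropriate. Short warm pulses can mislead in cells with intact walls, where two dyes may be held back to different degrees and reach the plasma membrane at different times. Early vesicles then carry one colour and appear to have been sorted. In such cells, one would load both dyes together on ice before warming. She used protoplasts, however, so there is no wall and both dyes have direct access to the membrane. She has no need to repeat the experiment with cold loading on that account.

The analysis can proceed in the usual way.

1. Select intact, healthy protoplasts using criteria that do not depend on the overlap seen.
2. Use the unstained samples to set background thresholds. Pay particular attention to chlorophyll fluorescence, which can enter the FM4-64 channel.
3. Use the single-dye samples to check bleed-through at the same acquisition settings.
4. Confirm that the channels are registered and that moving particles have not shifted between scans.
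5. Identify Alexa-positive puncta in the cytoplasm, excluding the bright cell surface, and score each for FM4-64 by one fixed rule.
6. Divide the number carrying both labels by the total number of Alexa-positive puncta in each protoplast. Keep any intensity correlation as a separate result, since it measures whether brightness varies together.
7. Summarise the fractions across cells and independent preparations, stating the pulse length, chase time and temperature.

She should inspect the fluid-only puncta for weak membrane signal just below threshold and see whether reasonable threshold changes alter the answer. Those that remain can be reported as fluid-containing compartments without detectable FM4-64 at that chase time. Establishing how they arise would take further work, such as a time course, but her existing experiment answers the question she asked.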